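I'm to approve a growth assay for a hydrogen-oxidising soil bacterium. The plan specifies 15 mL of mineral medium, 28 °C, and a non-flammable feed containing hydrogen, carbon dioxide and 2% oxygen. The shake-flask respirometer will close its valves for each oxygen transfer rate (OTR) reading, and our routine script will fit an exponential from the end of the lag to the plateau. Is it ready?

The script assumes that supply keeps up until one definite moment, yet the stock being drawn on is small and periodically cut off. Rising consumption can run such a stock down, weakening delivery progressively.

Our headspace will hold a tenth as much oxygen as air. If growth slows well before the curve flattens, the script will make this bacterium look slower than it is.

Methanotrophs on oxygen-poor gas round into their plateau over hours, probably in part through headspace depletion. For this organism that is only a suspicion, so I want a pilot first. I'll check the raw oxygen trace for closure dips and drift, and compare 5, 10 and 20 mL fills. If gas transfer limits growth, larger fills should slow earlier and plateau lower. Before approving anything, I'll change the script to fit only where ln(OTR) is linear in time.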